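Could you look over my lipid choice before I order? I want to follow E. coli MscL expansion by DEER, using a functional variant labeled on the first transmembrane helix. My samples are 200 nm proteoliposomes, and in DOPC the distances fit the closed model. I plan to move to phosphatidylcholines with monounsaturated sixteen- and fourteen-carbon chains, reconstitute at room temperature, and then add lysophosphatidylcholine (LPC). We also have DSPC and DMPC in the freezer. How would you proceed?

Your shorter-chain series is the right choice. Chain length can mislead in nanodiscs, where a protein belt fixes the area and cool assembly with DSPC can expand MscL, possibly by trapping too few lipids. You are using liposomes, which have no belt and can relax to their preferred area per lipid. Ordinary hydrophobic matching applies, so leave the DSPC in the freezer.

1. Prepare the two shorter lipids alongside a fresh DOPC control. All three are fluid at room temperature, so your reconstitution temperature is suitable.
2. Use one protein batch and the same buffer throughout. Keep the protein dilute in the membrane, at a constant ratio to lipid, to limit signals between neighboring channels.
3. Remove detergent thoroughly. Check incorporation by flotation and a gel, and check vesicle size by light scattering.
4. Measure each lipid without LPC first. Thinning lowers the energy needed for opening but generally does not open MscL fully by itself, so mostly closed distances would be unsurprising.
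5. Titrate LPC into separate aliquots of preformed vesicles. Its insertion into the outer leaflet promotes opening. Keep the time before freezing constant and repeat the size check, because excess LPC dissolves membranes.
6. Freeze with identical cryoprotectant and collect DEER at reduced pump efficiency. Expect a neighbor distance and a cross-ring distance for each conformation, and record long enough traces to resolve the longer one.
7. Compare the distributions, including their uncertainty bands, with the closed simulation and your DOPC control. Look for both distances to lengthen in independent reconstitutions.
8. Check function by dye release or patch clamp, including protein-free membranes, since short lipids and LPC can cause leaks themselves.

If the thinner membranes shift at lower LPC doses, you can reasonably read that as thinning favoring expansion. Reserve the term fully open for conditions supported by conductance measurements.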